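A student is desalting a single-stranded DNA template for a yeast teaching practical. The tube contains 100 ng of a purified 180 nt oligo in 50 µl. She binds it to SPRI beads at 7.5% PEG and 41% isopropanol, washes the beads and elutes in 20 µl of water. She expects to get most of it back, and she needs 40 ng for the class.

1. What would a hasty prediction of heavy loss get wrong?

It would apply the behavior of much shorter oligos to this template. Under these conditions, most DNA below 40 nt stays in the supernatant.

2. Which fact settles the matter here?

Her strand is 180 nt long, and binding at 41% isopropanol is already nearly complete by about 70 nt.

3. How should she proceed?

She should keep her protocol and quantify the eluate as usual. Anything above 2 ng/µl in 20 µl meets her requirement.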